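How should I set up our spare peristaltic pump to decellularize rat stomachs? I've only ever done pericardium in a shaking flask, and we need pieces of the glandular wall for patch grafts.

For patches, I'd skip the pump and use your shaking flask. Rat glandular stomach is thin enough to decellularize by immersion, and you don't need an intact vascular tree.

Open the fresh stomach along the greater curvature, rinse it well in cold PBS, and cut away the pale forestomach at the limiting ridge. Work promptly and wipe off the mucus, because acid and pepsin damage the tissue and mucus slows detergent entry. If the graft doesn't need the mucosal layer, gently scrape that off too. Cut the pieces oversized and notch a corner asymmetrically so you can identify the luminal side later. Tacking them loosely to plastic mesh prevents curling.

As a starting point, use about 50 ml per stomach at 100 rpm and room temperature. Give them two hours in water, then 0.5% SDS for 12 to 24 hours, changing it once or twice and stopping when they are evenly translucent. Rinse in water, follow with 1% Triton X-100 for an hour, and wash well in PBS. Treat with DNase at about 50 U/ml in buffer containing magnesium and calcium for two to four hours at 37°C, then wash for two days in cold PBS with frequent changes. Since stomach isn't sterile, finish with 0.1% peracetic acid in 4% ethanol for two hours and thorough sterile rinses.

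Stomach is much more cellular than pericardium, so sample several SDS times in the first run. Choose the shortest that leaves no visible nuclei and less than about 50 ng DNA per mg dry weight, and check that it holds a suture. If the patches are weak, try 2 to 4% sodium deoxycholate instead of SDS.

The pump becomes worthwhile if you later need a graft with its own vessels. In that case, cannulate the celiac artery through the aorta, tie off branches to the liver and spleen, leave the lumen draining, and start at about 0.5 ml/min.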